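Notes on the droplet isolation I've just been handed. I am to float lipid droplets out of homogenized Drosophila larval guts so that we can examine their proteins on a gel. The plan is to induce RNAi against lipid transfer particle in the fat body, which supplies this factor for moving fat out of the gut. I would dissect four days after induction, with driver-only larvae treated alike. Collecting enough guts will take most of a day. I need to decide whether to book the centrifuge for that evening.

I should keep the day-four harvest and book the centrifuge. What this job needs is guts that are still full of fat when I reach them, and this knockdown provides that.

The case in which I would worry is dominant-negative dynamin induced in the gut's own absorptive cells. In second instar larvae, that treatment loads most of the posterior midgut with droplets within 6 hours, and they have largely vanished by 24, though the explanation is still missing. With those animals I would aim for 6 hours, compare early and late stains with matched controls, and stagger the inductions around my dissecting speed.

My construct is RNAi against lipid transfer particle, and it acts in the fat body. Larval guts are still loaded days after that knockdown begins. A working day spent dissecting therefore doesn't put me in a race against a short-lived build-up, and I have no reason to add a timing pilot.

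I'll induce the larvae together, alternate between knockdown and control guts on day four, and spin the homogenates that evening.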